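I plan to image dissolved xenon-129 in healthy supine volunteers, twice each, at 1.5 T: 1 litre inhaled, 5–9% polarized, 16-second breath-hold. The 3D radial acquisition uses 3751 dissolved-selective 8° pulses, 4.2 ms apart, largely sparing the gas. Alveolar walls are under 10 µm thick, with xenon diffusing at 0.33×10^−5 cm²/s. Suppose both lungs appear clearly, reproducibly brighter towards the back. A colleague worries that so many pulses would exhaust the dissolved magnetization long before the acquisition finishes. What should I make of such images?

I'll begin with what the pulses do besides generating signal. Each removes about 1% of the dissolved magnetization, so an isolated pool would decay in roughly 100 pulses, or 0.4 seconds. But the walls are continually refilled from the airspaces. For a 10 µm wall fed from both sides, thickness squared divided by π²D gives roughly 30 ms. Refilling would have to be over ten times slower to let the pulses compete. Blood leaving the capillaries does lose its supply, which usefully confines the signal to the gas-exchange region.

Could the reservoir itself run down? With roughly 2% of the magnetization dissolved, the pulses drain the gas with a time constant near 20 seconds. Alveolar oxygen relaxes it on a similar timescale, so I estimate that a fifth to a quarter remains at the end. The delivery bag and tubing cost some polarization too, but before inhalation, so they dim everything equally. Since every radial view samples the centre of k-space, the gradual decline mostly costs signal and sharpness, provided the view directions are interleaved.

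Next I wonder whether the setup could create the gradient. The volunteer's back may lie closer to the coil, but a well-fitted chest coil is unlikely to produce a strong, smooth slope through both lungs, and a phantom would reveal it. Xenon is dense and mildly anaesthetic, but one litre mixed into the resident gas should barely alter the circulation. Lying supine has a much larger effect, because gravity compresses the posterior lung and fills its capillaries, putting more tissue and blood in each voxel.

I would take these as real images of continuously replenished xenon in alveolar tissue and capillary blood. The posterior brightness most likely reflects gravity-dependent tissue density and blood volume, with some contribution from ventilation, so I wouldn't call it pure perfusion. Your colleague's concern would hold only without replenishment from the gas.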